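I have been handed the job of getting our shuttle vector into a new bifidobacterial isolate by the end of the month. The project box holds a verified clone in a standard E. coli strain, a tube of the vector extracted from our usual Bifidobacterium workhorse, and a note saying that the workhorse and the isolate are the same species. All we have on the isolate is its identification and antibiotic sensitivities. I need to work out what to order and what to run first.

First I need to move the verified vector into dam⁻ dcm⁻ E. coli and purify it from there. The standard clone methylates its DNA, so a miniprep from that will not do.

The workhorse tube is tempting, but I have no grounds for thinking it is even partly protected. Two strains of a species can recognize quite different sites. The workhorse's methylation could miss everything the isolate cuts and possibly supply targets for methylation-dependent enzymes, making it worse than bare DNA. That explanation is an inference, and the penalty may not be common, but I have no methylome data showing a match. I would prefer a restriction-deficient version of the isolate with normal methylation, and none exists yet.

I will grow the isolate anaerobically to OD600 0.3–0.4 in MRS containing cysteine and 0.2 M sucrose. After chilling and two washes in cold 10% glycerol, I will concentrate it 75-fold. Each 100 µL aliquot gets 1 µg of DNA and 15 minutes on ice, followed by a pulse of about 5 ms in a 1 mm cuvette. I will try 1.5 kV, expecting to adjust it. Then come 0.9 mL of broth, 2.5 hours of anaerobic recovery at 37°C, and two to three days of selection, with 10 µg/mL chloramphenicol if the marker and sensitivities allow.

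Since the workhorse DNA is already made, I can test it against the unmethylated preparation, using equal masses, the same cell batch, three replicates each and a no-DNA control. I will score colonies ÷ (µg × fraction plated). The workhorse becomes my donor only if it wins in this isolate.

If neither gives enough, I will confirm that the replicon works here, because changing hosts cannot fix that. After that, I could remove recognition sites from the vector, or make my own donor with early stop codons in the isolate's endonuclease genes, leaving methyltransferase and specificity genes alone. Only enzymes with sites on my vector are worth disabling. Plasmid from that donor would go into the untouched wild type at 250 ng per pulse.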